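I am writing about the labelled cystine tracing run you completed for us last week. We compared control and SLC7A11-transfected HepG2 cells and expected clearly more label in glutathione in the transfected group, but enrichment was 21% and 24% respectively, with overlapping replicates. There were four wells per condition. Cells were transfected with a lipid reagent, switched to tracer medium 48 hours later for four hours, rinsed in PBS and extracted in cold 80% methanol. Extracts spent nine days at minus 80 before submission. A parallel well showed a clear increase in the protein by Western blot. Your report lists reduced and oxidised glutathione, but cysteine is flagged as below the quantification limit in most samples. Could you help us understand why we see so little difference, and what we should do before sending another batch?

Most likely, cystine uptake isn't limiting glutathione synthesis, since HepG2 cells already express SLC7A11 and glutamate-cysteine ligase usually sets the pace. Alternatively, too few cells were transfected, or uptake rose less than the blot suggests. Added SLC7A11 tends to transport less per unit of protein, probably because it competes with other transporters for SLC3A2 to reach the surface. Compare labelled amounts in your existing data too, as similar enrichment can hide a larger pool.

Cysteine is scarce and probably oxidised during extraction and storage, which should not change glutathione enrichment.

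Before resubmitting, measure five-minute cystine uptake or glutamate release, with and without 10 µM erastin. If activity has barely risen, check efficiency with GFP, then sort cells, raise expression or try co-expressing SLC3A2, judging success by uptake.

If it has clearly risen, send a pilot labelled for 15 minutes, one hour and four hours, with cell counts. Extract in cold 80% methanol containing 25 mM N-ethylmaleimide to protect thiols, submit promptly, and tell us so we measure the adducts.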